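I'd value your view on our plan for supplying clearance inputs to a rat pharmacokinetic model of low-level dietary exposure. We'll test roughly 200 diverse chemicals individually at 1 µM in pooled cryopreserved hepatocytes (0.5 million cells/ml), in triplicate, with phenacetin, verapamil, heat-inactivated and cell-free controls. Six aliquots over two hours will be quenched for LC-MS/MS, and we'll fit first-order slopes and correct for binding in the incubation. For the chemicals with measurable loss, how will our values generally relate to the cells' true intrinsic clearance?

Let's start with what the slope measures. We divide the depletion rate constant by cell density and by the unbound fraction to get unbound intrinsic clearance. At 0.5 million cells/ml, a one-hour half-life gives about 23 µL/min per million cells before the binding correction. That represents low-dose behaviour as long as we are in the linear range.

So could 1 µM saturate the enzymes? We would measure the true value multiplied by Km/(Km + C), where C is the free concentration. With a Km of 10 µM we are about 9% low, and a twofold error needs a Km of around 1 µM or less. Some of our 200 chemicals will have such high affinity, but most xenobiotic Km values are several micromolar or higher, and binding lowers C further. We should expect individual underestimates, with little shift across the set.

Next, could the cells fade during the run? Suspended hepatocytes do lose activity, but two hours is within their usual working life, and phenacetin and verapamil will reveal a poor preparation. Where a curve flattens, we can use its early portion.

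Finally, could disappearance be something other than metabolism? Adsorption, evaporation and chemical breakdown would inflate our slopes, but the heat-inactivated and cell-free controls expose those losses. Quenching whole suspension also recovers parent compound that has merely entered the cells.

For most chemicals with clear loss above the controls, then, our values should approximate the cells' true intrinsic clearance, without a large systematic bias. They will be least certain where loss is barely detectable, is almost complete by the first samples, or needs a large binding correction. We can go ahead, and retest at 0.1 µM any compound whose depletion accelerates as its concentration falls. How well the cells scale to a whole rat liver remains a separate question for the model.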